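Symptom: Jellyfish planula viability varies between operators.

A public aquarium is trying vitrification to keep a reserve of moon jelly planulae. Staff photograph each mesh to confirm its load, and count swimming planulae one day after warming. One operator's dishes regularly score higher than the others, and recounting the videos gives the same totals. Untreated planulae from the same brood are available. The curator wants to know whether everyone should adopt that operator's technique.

Possible cause: The higher scores may reflect better survival or more breakage. In corals, a vitrified larva can apparently become several smaller bodies that swim convincingly. Recounting cannot expose this, however accurate the load. Support comes from only a little coral work, so test whether it applies to jellyfish.

Check: Rescore every operator's dishes, accepting only planulae of normal form that swim ahead steadily. Then draw about 100 at random from each operator's swimmers and from the untreated brood. Image them beside a micrometer scale in shallow drops with level surfaces. Halve the long and short axes to obtain b and c, and use (4/3)πb²c as a comparative volume estimate. Overlay the histograms and divide each group's median by the untreated median. Include a cryoprotectant-only group in the next run to see whether the solution itself shrinks them.

Action: If the high-scoring dishes contain full-sized planulae, their advantage is credible. If they contain much smaller ones, treat the score as a ceiling on whole-planula survival, and compare settlement into polyps before changing anyone's technique.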